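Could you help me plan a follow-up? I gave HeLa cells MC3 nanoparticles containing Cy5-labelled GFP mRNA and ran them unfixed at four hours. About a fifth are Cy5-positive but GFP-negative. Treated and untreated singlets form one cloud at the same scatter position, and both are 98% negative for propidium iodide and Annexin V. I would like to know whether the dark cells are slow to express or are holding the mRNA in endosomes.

Go ahead with a time course and imaging. Lipid nanoparticles can mimic both explanations when they create damaged, low-forward-scatter cells that slip past an amine-reactive viability dye. Your scatter is unchanged and your cells are negative for propidium iodide and Annexin V, so that population is absent. Keep your gates and measure GFP and cell counts at 4, 8 and 24 hours. Image Cy5 alongside an endosomal marker in parallel wells. Dark cells turning green would support delay, while persistently dark cells with endosomal cargo would be consistent with poor escape.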